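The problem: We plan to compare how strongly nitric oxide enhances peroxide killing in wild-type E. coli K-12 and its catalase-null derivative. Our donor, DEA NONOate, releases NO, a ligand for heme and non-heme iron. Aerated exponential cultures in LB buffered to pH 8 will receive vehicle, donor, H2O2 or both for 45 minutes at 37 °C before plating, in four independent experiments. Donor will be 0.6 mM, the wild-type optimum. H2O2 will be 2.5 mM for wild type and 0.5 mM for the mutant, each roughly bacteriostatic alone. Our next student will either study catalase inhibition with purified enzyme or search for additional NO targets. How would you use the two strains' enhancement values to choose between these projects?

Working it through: My first inclination is to read lost enhancement in the mutant as pointing to catalase, and retained enhancement as pointing elsewhere. That leans on 0.6 mM donor being able to reveal another target in the mutant, although the dose was optimized only in wild type.

Could the strains receive different amounts of NO? Release depends mainly on pH and temperature, which match, so I doubt it. Could peroxide alone leave too few mutant cells to measure further killing? Both doses are bacteriostatic, so that worry goes too.

But equal stasis does not mean equal chemistry. The donor-to-peroxide ratio is 0.24 in wild type and 1.2 in the mutant. Peroxide kills largely by reacting with ferrous iron, and NO can tie up that iron in nitrosyl complexes. NO could therefore protect as well as sensitize, and a wild-type optimum, if it is a true peak, hints at such opposing effects. With fivefold less peroxide competing for iron, the same donor dose might favor protection.

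Suppose NO also promotes killing by blocking respiratory oxidases, which I know it inhibits, leaving more reductant to recycle iron. Protection could cancel that effect in the mutant. I would see little enhancement in all four experiments and wrongly give catalase all the credit. Catalase inhibition remains a strong explanation, but this alternative is plausible enough that I cannot separate them at one dose.

The opposite result is easier. Substantial enhancement without catalase requires another target, although its size would not tell me that target's share in wild type.

So I would first titrate donor downward in the mutant at 0.5 mM peroxide, using 0.03, 0.06, 0.12, 0.3 and 0.6 mM with the same donor-only controls. The 0.12 mM point matches the wild-type ratio, and its neighbors allow for imperfect scaling. I would express enhancement as extra log killing beyond the single treatments.

If any dose gives substantial, reproducible enhancement, the student searches for additional targets. If enhancement stays small throughout while wild type responds strongly, the student takes the purified catalase project.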